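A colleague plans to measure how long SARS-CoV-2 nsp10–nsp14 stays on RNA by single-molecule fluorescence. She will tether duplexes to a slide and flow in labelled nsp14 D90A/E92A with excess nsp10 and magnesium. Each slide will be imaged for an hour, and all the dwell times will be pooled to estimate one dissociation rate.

A dwell begins when labelled protein lands and ends when it leaves or bleaches. Departure after cutting looks like simple dissociation, and later arrivals would meet shortened RNA. Pooling therefore assumes that this mutant never cuts.

Laboratories differ on that point. FRET and gel assays find no activity in some hands, yet a slow signal on 2-aminopurine RNA, requiring nsp10, does occur with at least one batch.

She should test her own proteins in a cuvette, using imaging buffer and a 2-aminopurine duplex. She needs an enzyme-free baseline, each independently purified subunit by itself, and both mutant and wild-type complexes at matched concentrations. Recording should outlast both the imaging hour and the wild-type reaction.

Comparable rises with one subunit and the mutant pair suggest contamination and call for repurification. A rise exclusive to the pair could come from the mutant or from wild-type carryover, so she should repeat it with new protein from equipment never used for wild type.

She should pool dwells as binding events only once her mutant mixture tracks the baseline.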